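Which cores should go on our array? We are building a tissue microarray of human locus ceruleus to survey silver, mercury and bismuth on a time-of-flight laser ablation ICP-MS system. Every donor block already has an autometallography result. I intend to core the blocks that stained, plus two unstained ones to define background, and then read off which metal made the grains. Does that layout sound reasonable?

Core donors regardless of staining, and take background from blanks and surrounding tissue. Although the stain is more sensitive, it needs reactive inorganic deposits, while your instrument counts every chemical form. On limited evidence, about half or more of unstained donors may map positive, chiefly for silver. Check by staining and mapping consecutive array sections, since each technique misses cases the other catches. Also, silver in a stained core need not be in the grains. Before claiming that, confirm that potassium cyanide pretreatment, which removes silver, abolishes staining. Observe your cyanide safety rules.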